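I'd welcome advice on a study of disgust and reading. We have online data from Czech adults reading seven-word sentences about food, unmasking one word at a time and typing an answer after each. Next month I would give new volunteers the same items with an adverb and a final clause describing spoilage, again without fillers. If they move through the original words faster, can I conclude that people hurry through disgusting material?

You should expect faster times from that comparison even without disgust. Czech readers doing this online task with typed answers spend about a quarter less time on the original words when their group gets lengthened sentences. The reason hasn't been pinned down, but it makes your existing group an unsuitable control.

Start with a pilot that leaves spoilage out. Over one recruitment period, randomly give people either the short items or versions with an adverb and a bland final clause. Keep questions and trial counts the same.

Compare log times on shared words in a mixed model with length, standardized trial number, their interaction, and participant and item effects. Skip words that finish either version or immediately follow added material. Don't adjust away each person's overall speed, as the gap would go with it.

If the confidence interval rules out any difference you would care about, run short controls together with the spoilage condition. If it shows a gap or leaves one possible, first try bland and disgusting versions with equal word counts, randomized in a single new experiment.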